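An RNA hairpin aimed at a jellyfish gene has nothing to silence in an ordinary fly. Yet targetless hairpins in neurons can activate the energy sensor AMPK, possibly by engaging the silencing apparatus. Hairpin-free controls make this look gene-specific.

A prime editor parked on a reporter gene can lower its protein without rewriting anything, by an unknown route. A guide that never takes the enzyme there makes this look like editing. Both comparisons withhold much more than the intended action.

**Exercise**

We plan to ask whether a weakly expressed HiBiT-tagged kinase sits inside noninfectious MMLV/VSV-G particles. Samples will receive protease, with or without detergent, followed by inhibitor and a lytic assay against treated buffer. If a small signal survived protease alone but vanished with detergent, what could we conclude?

**Solution**

No sample keeps the carrier while dropping the feature, so the carrier's behaviour can be mistaken for the feature's. Particles correspond to the hairpin or parked enzyme, and HiBiT to the intended action. Their internal proteins are also sheltered until detergent arrives, and could imitate enclosed kinase.

Packaging would remain unproven. Untagged MMLV/VSV-G particles give lytic signal that buffer misses, possibly from Gag-Pol or VSV-G peptides. Put about three independent preparations with untagged kinase through every treatment, at equal p30 capsid input. Attribute protected signal to the kinase only if it exceeds their protected signal by more than three of their standard deviations, and confirm it by immunoblot.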